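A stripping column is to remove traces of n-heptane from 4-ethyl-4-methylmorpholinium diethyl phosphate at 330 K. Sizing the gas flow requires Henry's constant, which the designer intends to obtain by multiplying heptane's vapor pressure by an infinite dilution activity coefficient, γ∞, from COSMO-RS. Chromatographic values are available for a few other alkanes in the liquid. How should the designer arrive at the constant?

COSMO-RS turns computed surface charges into chemical potentials, and ln γ∞ = (μ∞ − μpure)/RT. An error δ in that difference therefore multiplies γ∞ by exp(δ/RT). Since H = γ∞ × psat, Henry's constant inherits the same factor.

Each calculation level has its own δ, and expense does not guarantee a small one. For heptane here, BP-TZVPD-FINE is roughly tenfold high, which would make stripping look far too easy. BP-SVP-AM1 is nearest, though low, so begin there. Labs get differing results, so estimate the error yourself.

First match the bases. Counting the ions separately halves a trace solute's mole fraction without changing its activity, so γ∞(ion pair) = γ∞(separate ions)/2. Apply this once, unless the software already has.

Next, note that ln(predicted/measured) = δ/RT. The natural score is thus s = √(mean[ln(predicted/measured)²]), which penalizes high and low factors equally. Percentage errors would flatter low predictions, which can never miss by more than 100%.

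Compute s for two or three measured alkanes at BP-SVP-AM1, BP-TZVP and FINE, with inputs generated for each. Calculate H from the level with the smallest s, or measure heptane directly if the column cannot tolerate a factor of exp(s).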